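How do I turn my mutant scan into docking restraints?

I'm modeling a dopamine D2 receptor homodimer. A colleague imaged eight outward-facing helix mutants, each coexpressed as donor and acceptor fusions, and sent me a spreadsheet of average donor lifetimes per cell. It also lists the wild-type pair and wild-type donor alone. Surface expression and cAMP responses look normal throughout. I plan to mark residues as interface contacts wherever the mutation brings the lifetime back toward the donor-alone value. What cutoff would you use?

No cutoff on that spreadsheet can identify contacts, because it lacks the eight mutant donor-only lifetimes. A single substitution can lengthen a distant tag's baseline enough to offset all its FRET, with expression and cAMP responses intact. You would then force an irrelevant residue into the interface. A shortened baseline could conceal a real contact. We don't know the mechanism or how widespread this is, so ask your colleague for the following.

1. Run all nine receptors as donor alone and as matched pairs on each imaging day. That makes eighteen transfections, with a non-interacting membrane control in addition.

2. Look at the unquenched lifetimes before anything else, using the same membrane selection and settings. For any outside replicate spread, confirm the plasmid and scan the emission. A displaced spectrum means reconsidering crosstalk, detection corrections and the Förster radius, which also affects any distances you derive. Use one reference only if the baseline differences prove much smaller than your intended cutoff.

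3. Score each receptor as E = 1 − τ(pair)/τ(its own donor alone), with amplitude weighting. A negative score hints at the wrong reference.

4. Cover roughly 1:1 to 1:40 donor to acceptor, quantify expression, and judge sparsely expressing membranes against the crowding control.

5. Get the photon data, because per-cell means cannot test your dimer assumption. Pool membrane photons, normalize the decays, and divide each pair's curve by its own donor-only curve. Fit that ratio to (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), handling the instrument response and adding exponentials only for structured residuals. The xᵢ are transferring fractions, the kᵢ are their rates, and the plateau is the fraction showing no detectable transfer.

6. Plot Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ versus acceptor fraction, with τD specific to that receptor. For dimers it holds roughly steady as Σxᵢ grows. An increase that crowding cannot explain suggests higher oligomers, though it won't give a model-free subunit count.

Build restraints from reductions that survive this analysis and an independent check such as co-immunoprecipitation. Keep them soft, since a mutant with lower FRET may remain a dimer.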